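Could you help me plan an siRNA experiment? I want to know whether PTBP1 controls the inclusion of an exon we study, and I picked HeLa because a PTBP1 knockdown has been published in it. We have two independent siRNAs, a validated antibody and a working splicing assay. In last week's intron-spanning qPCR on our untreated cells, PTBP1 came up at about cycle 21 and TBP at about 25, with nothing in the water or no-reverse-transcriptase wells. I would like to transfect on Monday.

Go ahead on Monday. Borrowing a line from a paper causes trouble when the cells barely express the target, leaving the siRNA with little to act on except other transcripts. Your raw Ct values rule that out. Abundance relative to TBP is roughly 2^−(21 − 25), or 16-fold, in your own stock with clean negative controls. Searching public RNA-seq data would not change the decision.

1. Transfect each siRNA separately, alongside a non-targeting control at the same concentration.
2. Harvest RNA and protein from parallel wells at 48 and 72 hours.
3. Confirm that PTBP1 mRNA falls and that the protein falls with it. Reporting the mRNA relative to the control is fine here.
4. Run your splicing assay at a time when protein loss is clear, and repeat it in independent transfections.
5. If both siRNAs shift the exon in the same direction, add back an siRNA-resistant PTBP1 construct, with empty vector as the comparison.

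If that construct restores the original splicing pattern, you have good grounds to attribute the shift to PTBP1.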